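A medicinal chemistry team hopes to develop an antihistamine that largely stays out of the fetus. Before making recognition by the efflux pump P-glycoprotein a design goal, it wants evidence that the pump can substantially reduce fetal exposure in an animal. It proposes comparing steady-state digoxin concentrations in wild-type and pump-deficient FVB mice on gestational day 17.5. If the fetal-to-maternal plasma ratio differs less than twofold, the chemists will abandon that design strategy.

**1. Would this rule lead to a sound decision?**

No. In late FVB pregnancy, digoxin's fetal ratio is almost indifferent to pump deletion, so the team would discard its strategy because of the probe it picked. A brain control would give false reassurance, since the maternal brain-to-plasma ratio increases about fortyfold in these animals.

**2. What measurement should inform the decision?**

The team should use paclitaxel, whose fetal ratio in this strain is seven- to eightfold higher without the pump on day 17.5. It should infuse a 3.51 mM solution, made from Taxol and water, under the skin at 1.0 µL/h for 48 hours. Wild-type pregnancies and those from two knockout parents must be sampled at the same gestational age. After quantifying both plasmas down to 0.2 ng/mL, the team divides the knockout fetal ratio by the wild-type one.

**3. What would a large difference justify?**

It would establish the principle in mice, without promising equal protection from term human placenta, which has much less P-glycoprotein. The chemists should keep the strategy and test their own lead compounds directly at the placenta.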